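Why would supplying more of something useful give less? I have been reading about bacterial mating, in which donor cells pass an editing plasmid to recipients. A big surplus of donors can reduce the number of edited cells, since recipients are engaged again and again and die. Putting an exclusion gene on the plasmid restrains this.

Yeast gene arrays offer another case. Nicking the DNA on each side adds repeats, but two strong nicks can add fewer than a strong one with a weaker partner, possibly because simultaneous breaks defeat repair. The mechanisms differ, yet both methods do better with some restraint built in.

Now for my own job.

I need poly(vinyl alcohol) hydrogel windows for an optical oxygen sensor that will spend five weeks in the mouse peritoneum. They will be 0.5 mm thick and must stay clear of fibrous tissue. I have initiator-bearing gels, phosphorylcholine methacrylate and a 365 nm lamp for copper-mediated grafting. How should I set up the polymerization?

I have an adjustable formation step too, and my instinct is to turn it right up. Chain length is my donor ratio or nick strength, and a clear window is my yield. Overshooting could leave the sensor reporting on the inside of a capsule.

The reading can't tell me where to stop, which is a fact about these brushes. At micrometre thickness they wet completely but can attract far more fibrosis than bare gel, probably because they roughen it. At about ten units they remain smooth and can prevent it.

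My restraint will be a sacrificial initiator, 50 mM 2-hydroxyethyl 2-bromoisobutyrate, against 500 mM monomer. I will sparge with argon for at least 30 minutes, irradiate for 20 hours and wash thoroughly. Surface phosphorus will be my evidence of grafting, since the contact angle should hardly change. If profilometry shows a severalfold rise in roughness, I will remake the batch with more free initiator.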